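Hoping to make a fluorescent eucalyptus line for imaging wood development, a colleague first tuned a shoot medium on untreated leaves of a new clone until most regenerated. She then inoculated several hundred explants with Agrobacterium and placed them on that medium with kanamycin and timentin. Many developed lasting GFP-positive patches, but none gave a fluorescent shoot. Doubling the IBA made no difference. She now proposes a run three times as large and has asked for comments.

A larger run may only produce more fluorescent callus. Her optimization established what untreated leaves need, whereas the cells she wants have been infected and are growing under selection. Their hormone requirements can differ, for reasons that are not understood. Doubling IBA did not settle the matter, because chemically similar auxins can give very different outcomes.

She should spend those explants on comparing auxins after inoculation, with selection applied. Keeping the basal salts and leaf type, she can test IAA beside IBA from 0.1 to 0.5 mg/L in increments of 0.1, at BA levels around her present one. Small increments matter because the useful range may be narrow. Each mixture must be used from preculture right through shoot formation, with no return to the old recipe.

For a hoped-for success rate p, she needs about 3/p explants per mixture, divided among plates and infection dates. She should compare independent GFP-positive shoots per inoculated explant and report confirmed plants separately. IAA is only a candidate here, suggested by limited grapevine evidence, so any apparent winner deserves a repeat before scaling up.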